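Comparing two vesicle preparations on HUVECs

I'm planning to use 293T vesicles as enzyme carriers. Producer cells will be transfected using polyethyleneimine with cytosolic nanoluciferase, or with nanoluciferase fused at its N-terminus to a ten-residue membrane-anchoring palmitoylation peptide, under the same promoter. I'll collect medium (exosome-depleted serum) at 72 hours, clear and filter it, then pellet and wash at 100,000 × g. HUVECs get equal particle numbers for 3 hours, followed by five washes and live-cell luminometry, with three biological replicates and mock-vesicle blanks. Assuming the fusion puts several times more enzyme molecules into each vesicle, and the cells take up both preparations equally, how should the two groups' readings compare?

With equal particle numbers and equal uptake, more enzyme per vesicle should mean proportionally more light. That would fail if the anchor disabled nanoluciferase, but it would have to remove most of the activity to cancel a severalfold loading advantage. This is unlikely, because nanoluciferase is a compact, stable enzyme that generally tolerates terminal fusions and membrane tethering, and palmitoylation modifies the added peptide, leaving the catalytic fold intact. It needs no ATP, and its substrate crosses membranes, so anchored enzyme remains detectable. After subtracting the mock-vesicle blanks, HUVECs given the fusion vesicles should read several times higher than those given the cytosolic version, roughly in line with the loading difference.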